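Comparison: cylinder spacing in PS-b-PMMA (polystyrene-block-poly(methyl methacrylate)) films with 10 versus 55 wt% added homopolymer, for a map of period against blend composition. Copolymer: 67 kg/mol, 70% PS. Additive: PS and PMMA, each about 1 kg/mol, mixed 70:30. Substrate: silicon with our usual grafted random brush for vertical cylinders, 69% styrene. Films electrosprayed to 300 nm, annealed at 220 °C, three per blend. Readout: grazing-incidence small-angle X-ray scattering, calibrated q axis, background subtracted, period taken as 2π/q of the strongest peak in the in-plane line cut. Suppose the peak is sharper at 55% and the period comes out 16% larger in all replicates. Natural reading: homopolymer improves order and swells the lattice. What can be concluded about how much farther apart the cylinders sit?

Calibration, background subtraction and three films per blend would make the peak shift credible. The issue is whether 2π/q measures the same distance in both blends.

For vertical, hexagonally packed cylinders with centre spacing a, the first in-plane peak gives the row spacing, 0.866a. That factor cancels in a comparison provided both films keep the same structure and orientation. The brush, however, is the usual one for vertical cylinders, and nothing stated shows that it remains neutral with 55% short homopolymer. Such chains can enrich at both interfaces and change their preferences, and a brush has limited control over a 300 nm film.

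If the cylinders instead lie down, with close-packed layers parallel to the substrate, the first-order off-axis reflections have an in-plane component of 2π/a. A line cut catching those reflections returns a itself. The apparent period then rises by 2/√3, or 15.5%, with no change in cylinder separation. That is almost exactly the supposed result, and it would recur in every replicate. A sharper peak does not discriminate, since lying cylinders can be well ordered.

Nor is swelling the obvious expectation. Chains of 1 kg/mol penetrate the blocks and dilute their segregation, which can leave the spacing little changed or reduce it. At this loading they could even change the morphology. Real swelling remains possible, but the line cut cannot establish it.

The 16% should therefore not enter the map as increased separation, since it is compatible with no increase at all. I would ask the authors to index the full two-dimensional patterns for both blends, establishing lattice and orientation, and calculate the centre spacing from that assignment.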